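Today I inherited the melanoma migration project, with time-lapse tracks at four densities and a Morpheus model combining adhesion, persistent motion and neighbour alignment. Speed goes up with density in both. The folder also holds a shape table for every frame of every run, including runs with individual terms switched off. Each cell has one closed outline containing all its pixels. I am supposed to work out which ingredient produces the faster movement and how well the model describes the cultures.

My first question is whether these centroid speeds describe whole cells moving. They can fail to do so in a Potts model when propulsion tears a label into pieces that travel through neighbouring cells. Here, one outline contains all of each cell's pixels throughout every run, including the densest. The cells are intact, so that explanation is out, and I can use the existing simulations for the ordinary comparison.

I will begin by pairing each microscope field with a run at its observed density, since seeding density is only a rough guide to what was under the objective. I will drop the early frames in which the simulation is still settling. Then I will measure displacements over roughly 50 Monte Carlo steps, so that flickering boundaries do not count as migration, and use a comparable interval for the movies.

Next comes persistence, because one matching speed curve is weak evidence. I will turn displacements into unit vectors e and average e(t)·e(t+τ) over cells and starting times. Leaving out τ = 0, I will fit φ·exp(−τ/τp) and look at the residuals. The main test is whether speed and τp both change with density as they do in the cultures. I will compare cluster sizes and neighbour alignment as well, giving little weight to small streams, which poor models can also generate.

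After that I can turn to the runs with terms switched off. If the rise disappears without alignment but survives without adhesion, alignment is the likely driver in this model. That would be physically reasonable, as cells moving together get in each other's way less. If the full model misses the persistence trend, I will go back to the movies and see what the cells do on contact before adding anything.

My write-up can claim sufficiency at most. Whether the real cells also respond to something in the medium is a question for the bench.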